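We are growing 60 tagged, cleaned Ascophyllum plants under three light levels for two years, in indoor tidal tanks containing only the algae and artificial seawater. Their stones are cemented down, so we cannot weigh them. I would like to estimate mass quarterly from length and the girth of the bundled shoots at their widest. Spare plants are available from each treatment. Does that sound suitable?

Your plan suits these tanks. On a shore, settling mussels can fasten shoots together, exaggerating the widest girth and causing breakage during separation, which justifies measuring near the holdfast. Clean plants in artificial seawater have no source of mussels, so switching would only sacrifice precision.

Gently gather each plant and record length and maximum circumference at constant tape tension. Measure and weigh spares spanning the expected sizes, then regress log mass on log(length × circumference²). Check that one equation serves all light levels, and correct for bias when converting back to mass.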